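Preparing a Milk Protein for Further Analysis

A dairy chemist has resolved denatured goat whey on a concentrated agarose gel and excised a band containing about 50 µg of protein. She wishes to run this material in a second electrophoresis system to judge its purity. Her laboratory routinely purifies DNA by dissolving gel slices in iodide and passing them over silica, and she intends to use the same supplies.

Protein requires one crucial addition: about 1% fresh DTT or β-mercaptoethanol, mixed in before the slice is heated. Without it, silica captures protein but seems to release little, possibly because heating produces oxidized, crosslinked aggregates. Reductant supplied only at elution does not restore the yield. Dissolve the slice in final concentrations of 5 M NaI and 1 M NaCl, with the pH just under 5 to assist small proteins. Rinse with absolute ethanol and elute with buffered 0.1% SDS. Because evidence is limited, confirm the gain by processing equal loads with and without reductant.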